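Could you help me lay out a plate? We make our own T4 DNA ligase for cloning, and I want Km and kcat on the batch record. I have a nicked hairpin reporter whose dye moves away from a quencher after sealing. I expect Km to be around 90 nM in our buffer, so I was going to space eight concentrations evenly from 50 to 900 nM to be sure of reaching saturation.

Put your eight concentrations between about 10 and 225 nM, and accept an extrapolated kcat. Beacon reporters can respond late above roughly 300 nM, so much of your proposed plate could understate the rate. That threshold is not established across probes, so add 300, 600 and 1,200 nM as diagnostics. Fit Michaelis–Menten safely below any lag or decline. If rates turn down, repeat the range with labelled, quencher-free DNA, stopping early for a denaturing gel. Leave out any inhibition term unless product formed, in nanomolar, also declines on the gel.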